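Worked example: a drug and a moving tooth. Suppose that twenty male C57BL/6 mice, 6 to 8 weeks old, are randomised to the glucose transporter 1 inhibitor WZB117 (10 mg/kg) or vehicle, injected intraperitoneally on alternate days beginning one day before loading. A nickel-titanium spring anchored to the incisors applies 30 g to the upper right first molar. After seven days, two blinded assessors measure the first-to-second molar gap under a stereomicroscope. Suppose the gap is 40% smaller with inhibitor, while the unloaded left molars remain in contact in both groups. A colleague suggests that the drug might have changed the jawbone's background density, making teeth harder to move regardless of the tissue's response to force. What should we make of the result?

A loaded tooth first shifts slightly within its periodontal ligament, then moves further as osteoclasts resorb bone on the compressed side. Denser bone can slow this, so the question is whether the drug had time to make the jaw substantially denser. Randomisation should have given the groups similar bone, and dosing began only one day before loading, so density was essentially unchanged when the springs went on. Young mice turn bone over quickly, but about four doses across eight days should shift background density only slightly, with that change building late in the experiment. This is a poor explanation for a 40% smaller gap. Force-driven osteoclast recruitment, by contrast, develops within days and directly limits movement over this period.

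The closed contacts on the left show that gaps did not open without loading, while identical springs, vehicle injections and blinded measurement make the comparison fair. We should conclude that WZB117 reduces orthodontic tooth movement by about 40% over seven days, most plausibly by dampening the remodelling response to force.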